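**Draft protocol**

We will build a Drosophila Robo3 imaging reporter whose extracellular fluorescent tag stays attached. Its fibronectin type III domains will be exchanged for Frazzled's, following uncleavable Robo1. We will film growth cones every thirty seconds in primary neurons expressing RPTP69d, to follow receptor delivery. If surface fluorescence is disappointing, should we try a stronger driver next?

**Comments**

The design assumes that a substantial replacement changes only one property. Parts of a protein often have several duties, including getting it to the right place. In the horse virus protein Rev, a mutation intended to prevent self-association also disturbs nuclear localization, exaggerating how much RNA export needs self-association.

Here the vulnerable duty is working with RPTP69d, which increases surface Robo3. A dim reporter could understate normal delivery, or suggest that delivery requires shedding.

In cultured cells, the Frazzled swap abolishes detectable RPTP69d binding without reducing Robo3 cleavage. A stronger driver addresses neither problem. No uncleavable Robo3 is validated, so I propose this:

1. Tag both ends and locate the cut by sizing deglycosylated fragments against truncation standards.
2. Make small changes there, sparing native domains where possible.
3. Require a lower cleaved fraction and less ectodomain in the medium.
4. Before filming, confirm Slit and RPTP69d binding, and check that RPTP69d raises the surface-to-total ratio normally.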